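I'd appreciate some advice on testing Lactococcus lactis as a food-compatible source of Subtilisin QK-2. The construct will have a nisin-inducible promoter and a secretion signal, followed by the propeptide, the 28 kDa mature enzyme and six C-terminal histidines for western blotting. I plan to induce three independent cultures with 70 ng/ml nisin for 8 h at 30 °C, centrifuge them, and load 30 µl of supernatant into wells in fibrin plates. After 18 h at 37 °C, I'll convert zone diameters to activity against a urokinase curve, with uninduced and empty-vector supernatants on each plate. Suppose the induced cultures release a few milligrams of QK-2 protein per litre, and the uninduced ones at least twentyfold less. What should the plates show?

I start with what makes a zone: anything that diffuses from the well and dissolves fibrin. QK-2 cuts fibrin directly, whereas urokinase activates plasminogen, so the standards need plasminogen in the plate, either added or carried in the fibrinogen. A few milligrams per litre puts roughly 100 ng of enzyme in each well, which should be enough for a strongly fibrinolytic subtilisin over 18 hours.

What would I see with no active QK-2? Host proteases or lactic acid could conceivably cause clearing. However, the usual nisin-expression strains lack the protease PrtP, HtrA stays largely on the cell surface, and the acid in 30 µl should be neutralised as it spreads through a buffered gel. I'd therefore expect little false clearing or suppression of real activity, and the empty-vector wells would reveal any host background.

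Could the histidine tag hide the signal by disturbing folding or catalysis? It would have to remove most of the activity to erase the zones. Subtilisin folding is guided by the N-terminal propeptide, which the enzyme removes itself, and the C-terminus lies away from the active site and generally tolerates a short tag. A modest change in specific activity is possible, but near inactivation is unlikely. Any effect on production is already included in the yield you suppose.

So I expect clear lysis zones around all three induced supernatants, essentially none around the empty-vector samples, and either none or much smaller ones around the uninduced samples. A faint uninduced halo would fit slight promoter leakage. Because diameter rises roughly with the logarithm of activity, the twentyfold or greater difference will not appear as a twentyfold ratio of diameters, and the uninduced samples may fall below your lowest standard. The plates should show nisin-dependent secretion of active QK-2, which you can report in urokinase-equivalent units per millilitre.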